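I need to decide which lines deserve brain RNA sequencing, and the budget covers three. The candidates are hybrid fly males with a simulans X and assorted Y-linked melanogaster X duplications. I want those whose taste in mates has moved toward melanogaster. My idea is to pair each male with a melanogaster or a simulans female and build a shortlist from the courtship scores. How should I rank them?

A zero with melanogaster females can conceal a real shift, because even shifted males of this kind reject them. My shortlist needs a target that separates the lines.

I'll pilot melanogaster, F1 hybrid and simulans females together. If melanogaster females get almost no courtship but F1 females get some, I'll test every line with F1 and simulans females. I'll compare those fractions within each line, since carriers can court less overall than duplication-free males. The sequencing money goes to lines that favor F1 females after correction for multiple tests.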